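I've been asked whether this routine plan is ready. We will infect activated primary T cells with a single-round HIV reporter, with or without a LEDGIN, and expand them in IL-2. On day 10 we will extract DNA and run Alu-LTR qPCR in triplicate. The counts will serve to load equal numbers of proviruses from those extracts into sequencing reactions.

Ten days of division before counting gives me pause, since a population can shed whatever slows its members. Wild Rhizobium offers a similar counting trap: some isolates drop a marker plasmid when grown without antibiotic, and then look like poor competitors.

Here, cells expressing viral genes will probably be outgrown, while those with LEDGIN-silenced proviruses persist. That can flatten or reverse an integration dose-response, and for that question I would need Alu-LTR counts around days 3 and 7.

But the error requires someone to read a late count as an early event. These counts only tell us how many proviruses are in the tubes from which we will pipette. Whatever disappeared beforehand is missing from both the qPCR and the sequencing input. The plan is ready, so I'll harvest on day 10 and calculate loading volumes from the measured copies.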